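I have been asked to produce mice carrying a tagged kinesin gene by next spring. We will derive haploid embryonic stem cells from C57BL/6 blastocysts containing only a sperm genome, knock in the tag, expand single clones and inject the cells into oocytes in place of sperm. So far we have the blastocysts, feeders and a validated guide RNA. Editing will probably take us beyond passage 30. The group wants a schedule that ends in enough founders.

My founders depend on the cells keeping paternal methylation at the H19 and IG differentially methylated regions (DMRs), so the schedule starts with the medium. Ordinary 2i strips these imprints. Replacing its MEK inhibitor with a Src inhibitor (a2i) helps, but if serum stays in, methylation will fade just as my edited clones become ready. I cannot omit serum altogether, because outgrowths started without it fail to passage. I will hold the inhibitors constant and withdraw serum early.

1. I will use fibroblast feeders throughout and supplement both media with 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin.
2. I will plate zona-free blastocysts in DMEM with 15% fetal bovine serum and standard nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After one or two passages, I will move permanently to serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. This is the step that matters most, and it holds through editing.
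4. I will sort regularly for haploid cells and bisulfite-sequence both DMRs at early and late passages. Global methylation can recover while imprints stay lost, so it will not do as a check. A depleted line must be replaced.
5. I will retest every edited clone and inject only those highly methylated at both DMRs. Even good lines are mixtures, and sibling clones can differ severalfold in birth rate.
6. I will deliver pups by caesarean, since natural births hide the growth-retarded ones that signal imprint loss.

Passing passage 30 is no reason to discard a well-methylated clone, and I need not budget time for deleting the DMRs. The evidence covers only a few mouse lines to about passage 60, so I will rely on my own methylation results before booking recipients.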